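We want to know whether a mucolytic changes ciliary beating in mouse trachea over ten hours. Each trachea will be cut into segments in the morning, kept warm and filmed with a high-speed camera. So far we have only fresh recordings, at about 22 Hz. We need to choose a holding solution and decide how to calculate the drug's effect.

Give the tissue potassium and glucose: dissect, hold and film in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, at 37–37.5 °C without added CO₂. Multiplying by molar masses gives 8.77 g, 0.309 g and 1.80 g (anhydrous) per liter.

The recipe follows from how beating fails. Plain saline lets it stop within hours. Potassium preserves it for about two hours, after which it slows. Glucose sustains it for twelve, without added calcium, magnesium or buffer.

However, frequency then climbs by roughly a third. Write a treated reading as

F(t) = F₀ × D(t) × E(t),

where F₀ is fresh frequency, D is drift and E is the drug's effect. Dividing by F₀ leaves D × E, so an inert drug would look stimulatory. An untreated segment from the same mouse at the same hour gives F₀ × D. Assuming both drift alike,

E(t) = treated frequency / time-matched untreated frequency.

Evidence for this bath is thin and covers only frequency. Check drift, bead flow, viability and pH in a ten-hour pilot beside L-15 with 10% fetal bovine serum.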